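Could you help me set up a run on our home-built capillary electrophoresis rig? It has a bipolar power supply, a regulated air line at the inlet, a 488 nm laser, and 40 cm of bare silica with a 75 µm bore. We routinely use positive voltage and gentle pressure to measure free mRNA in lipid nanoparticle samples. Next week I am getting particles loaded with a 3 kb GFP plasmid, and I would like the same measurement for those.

Your rig should serve, but you need to change both the wall treatment and the polarity. SYBR Green lights up intact DNA particles too, and under your present conditions they reach the detector alongside free plasmid. One tidy peak would therefore say nothing about encapsulation.

Suppress electroosmotic flow with a one-minute rinse of dynamic neutral coating, then fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Stain the sample with 10% by volume of 1:100 dye, inject a short plug, and apply −10 kV with forward pressure. Free plasmid should now lead the particles comfortably.

The starting pressure for a 50 µm bore is 0.6 psi. Pressure-driven velocity scales with diameter squared, so try about 0.27 psi in yours. That is a calculated setting, so verify that the leading peak grows with added plasmid and after propanol disruption.

Finally, calibrate intact and fully disrupted aliquots against plasmid standards in matching matrices. After dilution correction, percent free is 100 times the intact result divided by the disrupted result.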